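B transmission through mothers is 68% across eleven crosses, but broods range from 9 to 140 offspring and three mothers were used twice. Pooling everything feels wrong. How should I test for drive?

Use an intercept-only binomial mixed model with mother as a random effect, and test whether transmission differs from 50%. This weights broods sensibly, whereas pooling overstates your confidence if mothers differ. I'm assuming each mother has one B and the fathers have none, since otherwise the null changes.

With one row per brood, fit this in lme4:

`glmer(cbind(B, noB) ~ 1 + (1 | mother), family = binomial, data = d)`

An intercept of zero is Mendelian transmission. Get a profile interval with `confint()`, back-transform it with `plogis()`, and see whether it excludes 0.5. With only eight mothers, the default Wald p-value can be optimistic, so for publication I'd use a parametric bootstrap against the model with the intercept fixed at zero, with about 2,000 simulations.

Depending on how the fit behaves:

- If repeat broods from one mother disagree more than sampling allows, add a brood random effect or use a beta-binomial in glmmTMB. Three repeats won't separate mother and brood variance well.
- If the fit is singular, the mother variance has been estimated at zero and you'll get the pooled answer. That is common with few mothers and doesn't show that they are identical.
- As a cross-check or fallback, combine each mother's broods and run a one-sample t-test of the eight proportions against 0.5. A sign test assumes less, but needs all eight on the same side to reach two-sided significance.

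Plot each brood's proportion with its binomial interval, grouped by mother, and refit leaving out one mother at a time. That will show whether the 68% depends on the brood of 140.

Finally, an excess of carriers can also come from better survival. If you scored offspring well after fertilisation, check whether early losses are large enough to explain it, or genotype early embryos. If you need more power, add new mothers before enlarging broods.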